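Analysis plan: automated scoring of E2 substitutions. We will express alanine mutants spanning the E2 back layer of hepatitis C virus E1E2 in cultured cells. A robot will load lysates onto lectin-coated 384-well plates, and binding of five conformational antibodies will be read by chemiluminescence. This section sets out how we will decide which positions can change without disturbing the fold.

Plate signals alone will not establish tolerance, because back-layer mutants can pass lectin-capture ELISA yet look globally misfolded by flow cytometry of fixed, permeabilized cells. Neither format is established as more accurate.

We will titrate antibodies against wild type into the linear range, then test about ten passing mutants, including buried and conserved positions, both ways. After mock subtraction, we will flag mutants with all conformational antibodies below 50% of wild type. Conclusions will name the format. If calls agree, we will keep the plates and spot-check key mutants. Otherwise, we will retest the region both ways and withhold tolerance claims pending stability or functional evidence.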